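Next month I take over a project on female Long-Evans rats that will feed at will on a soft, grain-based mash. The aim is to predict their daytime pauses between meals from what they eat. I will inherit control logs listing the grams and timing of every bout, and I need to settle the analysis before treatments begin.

In chow-fed male Wistars eating freely by day, calculated gut fullness outpredicts the satiety ratio (first pause divided by first meal size). That needn't transfer here, so I'll test it.

I'll measure emptying first: x grams clearing in T seconds gives k = 2√x/T. From zero after a long pause, each bout makes fullness max(0, √previous fullness − k × seconds since eating/2)² + grams eaten.

Withholding some controls, I'll fit the mean pause, the ratio, and lines with intercepts on meal size and on fullness. I'll adopt whichever best predicts the withheld rats, favoring simplicity in ties.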